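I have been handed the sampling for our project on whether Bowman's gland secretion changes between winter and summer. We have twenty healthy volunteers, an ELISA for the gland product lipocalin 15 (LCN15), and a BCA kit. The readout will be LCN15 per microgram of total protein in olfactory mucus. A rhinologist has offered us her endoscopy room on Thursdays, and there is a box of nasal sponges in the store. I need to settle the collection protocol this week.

My readout is a ratio, so protein from other tissue will drag it down. Olfactory mucosa is patchy and deep, and even a sponge placed in the cleft under direct view probably absorbs mostly respiratory mucus. I will use a small head-down lavage, which should give far less protein but roughly ten times more LCN15 per microgram.

Each volunteer will kneel with their forehead on the floor. I will instill 1 mL of 37°C saline into one nostril, wait one minute, and catch the drainage as they stand. The tube goes straight into liquid nitrogen and then to −80°C. Dividing LCN15 by total protein cancels the dilution.

I also need evidence of origin, so I will collect respiratory mucus with a sponge left in the nostril for ten minutes. The lavage ratio divided by the respiratory ratio gives enrichment, which should be in the tens. If it is low, I will check posture first. Support for this method is limited, so I will run that check on our first few volunteers before booking everyone.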